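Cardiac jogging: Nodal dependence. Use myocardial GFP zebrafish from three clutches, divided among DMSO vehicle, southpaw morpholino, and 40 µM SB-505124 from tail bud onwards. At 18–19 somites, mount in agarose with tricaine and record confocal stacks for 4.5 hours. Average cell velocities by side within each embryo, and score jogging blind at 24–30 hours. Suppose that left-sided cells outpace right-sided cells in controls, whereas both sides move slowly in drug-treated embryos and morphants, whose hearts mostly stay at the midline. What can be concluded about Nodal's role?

Your interpretation depends partly on how well the inhibitor transfers to an embryo. SB-505124 was characterised on mammalian kinases and cultured cells, where it blocks ALK4, ALK5 and ALK7 while sparing the Bmp receptors. Using it here assumes that the fish kinases have similar binding pockets and that the tissue concentration stays in the selective range. The kinase domains are well conserved, but 40 µM is well above a typical culture dose, so it is fair to ask whether Bmp signalling, which also influences jogging, is being lost too.

To change your conclusion, Bmp inhibition would have to account for the slowing, with Nodal loss alone being insufficient. That is unlikely. Bath concentration generally overstates exposure inside an embryo, and the southpaw morpholino gives the same result without touching any kinase pocket. The same agreement argues against the drug's real activity on TGF-β and Activin signalling being the explanation. Bmp activity might shift as a consequence of losing Nodal, but that would be part of Nodal's effect.

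The other concern is that sick or delayed embryos could simply have slow cells. However, two unrelated treatments would have to produce the same loss of left–right difference, and the hearts remain at the midline hours after imaging. Starting the drug at tail bud also spares Nodal's earlier role in mesendoderm induction, while the controls show that asymmetric movement survives mounting and tricaine. General toxicity is therefore a poor explanation in otherwise normally developing embryos.

You can conclude that Nodal signalling through Southpaw is required for the faster movement of left-sided myocardial cells and for normal leftward jogging. Because both sides are slow without it, the natural reading is that Nodal speeds up the left side, and that this difference drives the jog. The experiment leaves open whether Nodal acts directly on myocardial cells or through neighbouring tissue, and whether the speed difference alone is sufficient for jogging.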